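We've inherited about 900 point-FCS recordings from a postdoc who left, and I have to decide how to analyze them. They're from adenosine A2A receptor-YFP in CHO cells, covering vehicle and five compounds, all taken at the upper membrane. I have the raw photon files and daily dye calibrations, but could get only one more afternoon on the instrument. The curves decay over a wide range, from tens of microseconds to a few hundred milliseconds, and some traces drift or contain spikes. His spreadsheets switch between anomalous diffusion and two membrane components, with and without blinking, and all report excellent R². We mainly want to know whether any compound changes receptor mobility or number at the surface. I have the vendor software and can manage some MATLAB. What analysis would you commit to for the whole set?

I'd commit to slow 2D plus fast 3D diffusion, multiplied by microsecond blinking, batch fitted in MATLAB. Treat the slow component as surface receptor. The focus includes cytoplasm, so a decay near 1 ms may be intracellular receptor, and calling that blinking inflates surface counts.

- Recorrelate in roughly 10 second segments, rejecting spikes and drift by fixed rules, blind to treatment. Tally rejections per compound.
- Fix the blinking and fast times from clean vehicle curves at matching power, leaving fractions free. Judge weighted residuals and ignore R².
- Use daily calibrations to calculate slow-component diffusion coefficients and particle densities (from N times the slow fraction, assuming equal brightness). Report brightness too, since clustering also lowers N.
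- Compare per-cell values with same-day vehicle, using a mixed model and Dunnett's correction.
- Check that conclusions survive an anomalous diffusion fit.

Use your afternoon before batch fitting. Double the pinhole diameter, and if the fast time doesn't lengthen, treat it as photophysics. Focusing into the cell should raise its fraction if it's intracellular. Then record untransfected cells for background and a power series to check for bleaching bias.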